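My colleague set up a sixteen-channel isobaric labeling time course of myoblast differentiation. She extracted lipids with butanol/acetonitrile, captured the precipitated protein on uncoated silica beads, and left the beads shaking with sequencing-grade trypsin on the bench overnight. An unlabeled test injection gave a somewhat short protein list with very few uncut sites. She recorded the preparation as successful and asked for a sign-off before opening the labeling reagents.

The protein was still aggregated on silica when it met the trypsin, with neither heat nor denaturant. Under those conditions, a scarcity of uncut sites can accompany poor depth, since it reflects only the peptides that came free. Labeling cannot restore anything discarded with the beads.

Before signing off, I would ask her to digest spare extracts with heat-stable rapid trypsin in the matching buffer, shaken at 60 °C. She can use one part enzyme to ten parts protein for 40 minutes, or one to twenty-five for an hour. A protein list around 25% longer is a reasonable expectation, even if the cleavage score slips. She should then acidify, desalt and move the peptides into an amine-free labeling buffer.

This advice has had little independent testing, so she should set about four such digests against four of her own at matched input. Identifications, sequence coverage and agreement between replicates should decide which procedure is used for all sixteen channels.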